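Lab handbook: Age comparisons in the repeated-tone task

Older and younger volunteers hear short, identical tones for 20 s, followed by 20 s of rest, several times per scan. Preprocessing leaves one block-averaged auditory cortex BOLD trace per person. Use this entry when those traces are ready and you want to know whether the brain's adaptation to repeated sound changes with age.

Most people first subtract the early response from the late one. However, every tone leaves an undershoot that lowers later responses, so age groups with identical adaptation can reach different plateaus.

1. Scale to percent change from −4 to 0 s. Verify recovery there, because a lingering dip biases the baseline.
2. Average 4–6 s (transient), 12–20 s (sustained) and 26–30 s (offset), confirming the windows on pooled data. The offset gauges the undershoot, which can already contaminate 8–12 s.
3. Test age differences in all three and in sustained minus transient. Differing transients may reflect gain.
4. Above all, if offsets may differ, retest the plateau in offset-matched subgroups and fit sustained ~ group + transient + offset. A surviving gap favors adaptation when confidence intervals show comparable transients and offsets. Adjustment can also remove real effects.
5. Because the supporting evidence is thin, check by simulation. Convolve a positive-then-negative event with a single gamma peaking at 5 s, then with our tone train. Vary only the negative amplitude to see whether undershoot alone could produce the gap.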